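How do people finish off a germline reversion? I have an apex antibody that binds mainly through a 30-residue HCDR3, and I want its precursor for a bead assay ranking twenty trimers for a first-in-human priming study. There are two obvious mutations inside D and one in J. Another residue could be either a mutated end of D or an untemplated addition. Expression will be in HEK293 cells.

Best answer: Consider whom the sequence has to represent. You have one outcome of a lottery and want to predict other people's draws. Working out exactly how yours arose won't tell you which outcome is most likely.

Whether that residue came from D or was added is a question about your donor. Your participants' junctions are trimmed and filled independently, and their favourite could be a third amino acid altogether. Keeping the mature one may make poor trimers look usable, while the D-encoded one may simply be uncommon.

Revert your three obvious mutations, then settle the last position by counting. Get deep heavy-chain repertoires from several unexposed people. Search from the D motif through the end of HCDR3, with the end anchored, the spacing unchanged and a wildcard at the doubtful residue. Allow either germline or mature residues at the two mutated D sites, and don't constrain the V-D side. Begin at length 30 and widen if matches are few. Count each clonotype once per donor and use the most frequent residue, whatever you expect it to do to binding. If it barely leads, or loses when one donor is dropped, report the choice as uncertain.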